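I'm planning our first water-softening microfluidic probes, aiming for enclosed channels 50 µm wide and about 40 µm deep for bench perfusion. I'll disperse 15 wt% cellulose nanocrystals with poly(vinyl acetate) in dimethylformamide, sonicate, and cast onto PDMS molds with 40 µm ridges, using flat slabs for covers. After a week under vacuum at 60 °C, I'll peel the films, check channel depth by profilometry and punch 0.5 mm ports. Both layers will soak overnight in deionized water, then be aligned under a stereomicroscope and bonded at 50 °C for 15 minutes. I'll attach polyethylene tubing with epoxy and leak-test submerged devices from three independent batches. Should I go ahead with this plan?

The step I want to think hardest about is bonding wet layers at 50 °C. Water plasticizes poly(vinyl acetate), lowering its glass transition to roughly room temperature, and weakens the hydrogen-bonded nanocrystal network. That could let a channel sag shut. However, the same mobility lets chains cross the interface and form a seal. So the question is whether an as-cast film can be soft enough to seal yet firm enough to hold its groove. A short roof span and only 15 minutes of heat are encouraging, but general principles cannot settle it. The limited experimental evidence on this material suggests that cast-and-peeled channels keep only about half their depth, or less, after soaking and bonding. Your profilometry would look excellent beforehand, and the leak test could pass, while flow resistance rose severalfold or more. The practical remedy is to consolidate the dry film with heat and pressure before it leaves the mold, which stiffens it and helps the channel survive, for reasons that remain uncertain.

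I would add that step before making the probes. Press the dried channel films and covers on their PDMS at 90 °C for one hour, then cool, peel and continue as planned. Also cut cross-sections after bonding, both to find the lowest pressure that works and to measure the depth you really have.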